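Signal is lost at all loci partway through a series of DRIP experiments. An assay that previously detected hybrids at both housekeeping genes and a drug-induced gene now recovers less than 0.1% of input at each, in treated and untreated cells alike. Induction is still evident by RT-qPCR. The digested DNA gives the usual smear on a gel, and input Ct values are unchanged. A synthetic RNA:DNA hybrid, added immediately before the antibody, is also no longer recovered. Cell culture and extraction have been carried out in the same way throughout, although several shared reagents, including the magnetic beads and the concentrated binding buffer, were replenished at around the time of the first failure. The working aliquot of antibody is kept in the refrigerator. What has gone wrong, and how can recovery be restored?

The immunoprecipitation step has failed, most probably because of the new beads or binding buffer. Loss of a hybrid added just before the antibody places the fault after extraction and digestion.

- The beads may be the wrong type or a damaged lot. Confirm that they are protein G or A/G and have never frozen or dried, and replace them with a proven lot.
- The buffer may be misformulated or wrongly diluted. Remake it to give 10 mM sodium phosphate at pH 7.0, 140 mM NaCl and 0.05% Triton X-100 at working strength. Fresh nuclease-free stocks also address RNase contamination.
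- The refrigerated antibody may have deteriorated, although this fits an abrupt failure less well. Thaw a new aliquot and store the remainder frozen in single-use portions.

These can be distinguished in one experiment using only the synthetic hybrid. Run one reaction with proven beads, fresh buffer and fresh antibody, alongside three that each substitute one suspect reagent. The substitution that abolishes recovery identifies the fault.

Keep the unbound fractions in case the all-fresh reaction also fails. Hybrid remaining there indicates failed capture, whereas its disappearance points to washing, elution or cleanup. In that case, check the proteinase K and whether ethanol was added to any new column wash buffer.

Once recovery returns, the stored digests can probably be reused, after confirmation at one housekeeping locus.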